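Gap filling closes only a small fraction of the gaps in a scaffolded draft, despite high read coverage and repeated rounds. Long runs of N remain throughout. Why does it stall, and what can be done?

Most likely the remaining gaps are repeats longer than your reads or inserts can resolve. The assembler stopped there because the path was ambiguous, and the gap filler meets the same ambiguity however much coverage you give it. Two or three rounds usually exhaust the gains.

Map the reads back and inspect a few dozen gap edges. High depth and multiply mapping reads indicate repeats, which need longer reads. Discordant pairs suggest false joins or wrong gap sizes, which need breaking and rescaffolding with measured insert sizes. Flanks that align to each other suggest unmerged overlaps or alternative haplotypes, so merge or purge them. Coverage fading at extreme GC points to library bias, which a PCR-free library helps.

Also compare non-N length with the expected genome size. If they already match, the missing sequence may be sitting in other scaffolds that belong inside the gaps. This can happen when BAC pairs join scaffolds several times shorter than their inserts, skipping neighbors. In that case, rescaffold with fosmid pairs or a close, collinear relative's assembly (for order and orientation only) before adding the BACs.

The best general remedy is long reads from the same individual or line. About 10 to 20 times coverage with TGS-GapCloser is a reasonable start, followed by polishing and checking that reads span both junctions. With about 30 times HiFi coverage, reassembling with hifiasm is usually better than patching.

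Without new libraries, close the gaps that matter by long-range PCR and sequencing, and leave the rest. Loosening the filler's thresholds mostly replaces Ns with errors.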